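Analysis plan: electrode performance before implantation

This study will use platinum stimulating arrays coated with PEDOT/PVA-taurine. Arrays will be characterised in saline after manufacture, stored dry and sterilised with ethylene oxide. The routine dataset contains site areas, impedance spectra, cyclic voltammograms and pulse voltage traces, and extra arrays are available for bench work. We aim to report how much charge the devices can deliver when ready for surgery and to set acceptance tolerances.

The natural first choice would be to report the charge injection limit (CIL) from manufacture, provided that charge storage capacity remained stable. We will not rely on that approach. Drying followed by ethylene oxide is expected to reduce CIL, and storage capacity can at first appear unaffected. Our primary outcome will therefore be CIL measured directly after sterilisation and rehydration.

Initial readings of CIL, impedance and storage capacity will follow a 24-hour soak in buffered saline. We will deliver charge-balanced biphasic pulses at one fixed phase width, defining polarisation as the final cathodic voltage less the immediate access voltage. Current will rise until polarisation is −0.6 V versus Ag/AgCl. CIL will be that current multiplied by phase width and divided by geometric site area.

The same arrays will then be dried, sterilised, aerated, fully rehydrated and retested under matching conditions. A control group will undergo only drying and rehydration, so that the contribution of sterilisation can be isolated.

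The array will be the unit of analysis. We will average its sites at each stage and report its after-to-before ratio. All expected values and acceptance tolerances will derive from the sterilised arrays. We will assume no fixed percentage loss, because the available evidence is slight and indicates a probable direction without establishing a cause. Any change of coating or sterilisation method will require new paired data.

Insertion effects will be assessed in 0.6% agarose at 2–6 mm/s. Readings taken in place and after removal will be compared with the sterilised baseline, and we anticipate little additional change in CIL. Coatings will also be inspected visually, since detachment can accompany acceptable electrical results. Because agarose does not reveal every failure, we will prefer low-swelling coatings and implant each array dry and only once.

Bench values will be labelled as saline results. Stimulation limits in tissue will require a further polarisation check after implantation, using the intended pulse width.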